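I could easily have misread fading RNA stain in a healing tadpole tail as falling expression. In fact, amputation lets reagents into the notochord, the tail's stiff core, and wound tissue then shuts them out, so the stain can fade without any loss of RNA.

My other reading concerned catheter segments under rodent skin. Antibiotics can look useless against the bacteria within, probably because host tissue blocks the bore. In each case, a measure of access gets reported as something else.

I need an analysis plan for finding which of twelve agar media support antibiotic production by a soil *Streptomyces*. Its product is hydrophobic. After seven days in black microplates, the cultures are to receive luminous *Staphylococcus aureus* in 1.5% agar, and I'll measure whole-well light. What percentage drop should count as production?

My percentages would partly measure access as well. Reporters lodged by the wall resemble the sealed notochord or the bacteria in the tube, and can keep shining over a strong producer, probably because the antibiotic diffuses poorly. A strict cutoff would reject good media, while a lenient one would reward simple competition.

So I'll add the reporter in broth instead, 100 µL at 5 × 10⁵ CFU/mL, and read at 24 and 48 hours. Each medium gets reporter-only wells, a nonproducer and reporter-free blanks. I'll drop percentages and score yes or no, counting production only when light falls to the blank mean plus four standard deviations or lower.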